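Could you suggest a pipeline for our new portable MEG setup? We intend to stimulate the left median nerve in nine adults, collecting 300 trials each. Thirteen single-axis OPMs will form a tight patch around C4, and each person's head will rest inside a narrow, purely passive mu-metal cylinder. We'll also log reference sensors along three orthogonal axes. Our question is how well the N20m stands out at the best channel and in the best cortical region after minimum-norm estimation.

The customary pipeline ends its denoising at reference regression, but on a rig like yours that generally leaves signal-to-noise ratio (SNR) lower than it could be. You would give up roughly two-thirds of your best source SNR, and the best site would shift backwards from the central areas.

I would provisionally add first-order homogeneous field correction, which projects out the three components of a uniform field. Your sensor peaks will drop by about half, while minimum-norm amplitudes will dip only slightly. Accept that, because SNR generally climbs at both levels.

Run a mains notch, a 3–150 Hz band-pass, bad-channel removal, reference regression, the correction and epoching, in that order. Then rerun with only the correction disabled, using the same trials, channels and inverse method. In each average, take the absolute difference between the means of a 3 ms peak window and the −0.2 to −0.1 s baseline, and divide by the baseline's standard deviation.

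Tabulate everyone's best channel and region under both pipelines. Individual sites vary, so judge all nine together. Adopt the correction if SNR generally increases with anatomically sensible maxima. Show both pipelines if they split, and otherwise leave it off.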